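In C. elegans, when a transport motor is degraded with auxin and returns slowly, a behaviour that looks intact at auxin removal can fail during washout while another recovers. Treating removal as the point of greatest impairment can therefore miss a defect entirely.

This happens in adults with degron-tagged kinesin-1 (UNC-116) and ubiquitous, eft-3-driven TIR1. After 10 hours on 1 mM K-NAA, crawling is slow but swimming appears unaffected. A day later, crawling is normal and swimming is strongly impaired. Under continuous auxin, swimming failure lags protein loss by hours, and which behaviour fails first depends on life stage.

Swimming may fail because the protein stays low for too long, but the pulse might instead trigger lasting damage. Ageing or leaky degradation could also contribute; even untreated, this line swims slightly worse than wild type.

In general, removing auxin does not restore destroyed protein, and downstream functions can respond late. Delayed failure isn't established for other targets, and faster protein recovery or a less leaky TIR1 might change the outcome. By default, follow the first three steps, which cost little.

1. Use a short pulse to test reversibility. For kinesin-1 at 1 mM K-NAA, protein recovery is partial after a 3-hour pulse, weaker after 10 hours and minimal after 24. Choose 10 hours over 24 to let crawling recover fully, although swimming ends up impaired after either. Shorter pulses may end before a defect appears.

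2. Move the worms to auxin-free plates. Blot the target and score every readout, including unaffected ones, at removal and 24 and 48 hours later. Include age-matched untreated worms of the same strain and pulsed TIR1-only worms.

3. If the controls also decline, address ageing, leaky degradation or auxin toxicity first. If the protein stays low, treat washout as continued partial depletion, and try a shorter pulse or lower dose.

4. If your conclusion depends on timing, or a readout worsens only in pulsed degron worms, map onsets under continuous auxin at your intended life stage. One workable schedule covers 1–24 hours, with starts staggered so that all groups are assayed within about an hour. Do not assume that onset order predicts recovery.

A single endpoint after long, continuous exposure is enough to show that a protein is needed. Removal is a fair baseline for readouts already near their floor, such as counts of moving dense core vesicles. A defect that returns to control levels is reversible even if protein recovery is incomplete.

If the protein returns and nothing worsens, read washout as recovery. If a defect persists after the protein returns, suspect lasting damage. If the protein is still low, do not call the defect irreversible.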